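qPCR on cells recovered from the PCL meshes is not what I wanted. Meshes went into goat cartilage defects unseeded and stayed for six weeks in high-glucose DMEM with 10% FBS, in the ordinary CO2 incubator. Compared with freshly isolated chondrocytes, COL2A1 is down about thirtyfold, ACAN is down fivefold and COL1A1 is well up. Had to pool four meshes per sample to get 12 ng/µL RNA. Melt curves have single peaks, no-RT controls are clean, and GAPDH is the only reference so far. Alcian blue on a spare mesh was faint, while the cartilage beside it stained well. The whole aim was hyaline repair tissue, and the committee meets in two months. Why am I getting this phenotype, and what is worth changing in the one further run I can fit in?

You most likely have fibrous repair tissue made by dedifferentiated cells. Chondrocytes that migrate, spread on stiff PCL and proliferate in 10% serum typically switch from collagen II to collagen I, and your medium offers little to reverse that. The faint Alcian blue agrees with the qPCR, so I believe the result.

The next possibility is that the colonizers were never typical chondrocytes. Superficial zone progenitors, or marrow cells if bone is attached, also need a chondrogenic signal. Atmospheric oxygen probably contributes too. Section a spare mesh now: flattened cells confined to the top suggest surface outgrowth, while cells throughout with little matrix point to failed differentiation.

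I would change the medium first. Keep serum for two weeks to recruit cells, then give four weeks of serum-free high-glucose DMEM with ITS+, 10 ng/mL TGF-β3, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 40 µg/mL proline and 1 mM pyruvate. Feed three times weekly with fresh growth factor. TGF-β1 is a fine substitute. Going serum-free from the start risks empty meshes.

Compare this with your current condition, using matched explants from at least three goats if possible. If you already have access to 5% oxygen, use it during differentiation, accepting that you are testing a combined treatment. Keep the scaffold unchanged, and budget four meshes per RNA sample plus two for histology.

Meanwhile, test two more references, such as RPLP0 and YWHAZ, on your existing cDNA. GAPDH responds to hypoxia, although it cannot explain your shift in the COL2A1 to COL1A1 ratio, where the reference cancels. Lyse meshes directly in TRIzol to improve yield, trimming off adherent cartilage first.

Start promptly, as you will have only about two weeks for analysis, and optimize collagen I and II immunostaining while you wait. Use cryosections, because paraffin processing damages PCL. Fresh chondrocytes are a demanding benchmark, so a better collagen ratio and more matrix than serum controls would be a credible committee result.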